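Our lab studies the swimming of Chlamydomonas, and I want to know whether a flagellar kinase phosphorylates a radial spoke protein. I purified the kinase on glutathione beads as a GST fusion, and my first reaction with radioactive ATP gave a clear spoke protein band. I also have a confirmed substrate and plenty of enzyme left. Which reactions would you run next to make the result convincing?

Most people would repeat the assay with the confirmed substrate and a kinase-dead control, but all of that can look right when the new band depends on GST. The fusion preparation may accept a protein that the kinase alone ignores, with no change on its confirmed substrate, and an inactivating mutation silences both reactions.

Spend your spare enzyme on removing the tag. Digest one portion, strip out protease and liberated GST, and keep a mock-digested portion for comparison. Make sure by gel staining that cutting is complete and the kinase is whole. Alongside these, test a construct bearing only a short tag.

Give each form both substrates in parallel reactions, using the same molar amounts, duration and exposure, after a dilution series has identified the linear range. Subtract background and express spoke protein counts as a fraction of confirmed substrate counts.

If that fraction stays about the same and the dead mutant is blank, you have direct phosphorylation in vitro. Losing just the spoke band ties it to the tagged preparation, while losing both suggests harm during digestion. Relevance to swimming will need experiments in cells.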